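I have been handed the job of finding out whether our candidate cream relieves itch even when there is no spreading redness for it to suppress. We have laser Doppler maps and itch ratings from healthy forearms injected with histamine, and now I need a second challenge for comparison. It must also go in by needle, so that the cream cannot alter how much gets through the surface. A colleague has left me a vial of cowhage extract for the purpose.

I should leave that vial alone. Cowhage is nearly flare-free only on spicules. Injected, it flares over roughly ten times the area, probably by reaching deeper mechano-insensitive C-fibres, so I would be testing the cream against two flaring challenges. Instead I will inject 50 µL of β-alanine at 8.9 mg/mL and, elsewhere, BAM8-22 at 0.04 mg/mL. BAM8-22 may leave a small red spot, but that does not disqualify this low dose. The evidence is limited, so I will first scan both on untreated skin beside vehicle and histamine.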